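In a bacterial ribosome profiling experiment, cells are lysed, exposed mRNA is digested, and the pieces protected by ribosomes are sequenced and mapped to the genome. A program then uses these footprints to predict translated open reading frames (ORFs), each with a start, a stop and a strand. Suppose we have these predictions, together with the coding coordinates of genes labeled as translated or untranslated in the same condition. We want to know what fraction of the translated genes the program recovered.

The scoring rule follows from how a prediction arises. A gene usually contains many in-frame codons that could serve as starts, and all of them lead to the same stop. The caller must choose among them. On bacterial data, some callers developed for eukaryotes, notably Ribo-TISH, mostly report short fragments within genes. The weak three-nucleotide periodicity of bacterial footprints may contribute.

Let G be the gene's length, P the prediction's length and O their overlap. For a nested fragment, O = P. It overlaps the gene and, if in frame, shares its stop, however small P becomes. By geometry alone, then, neither test establishes recovery.

We therefore need O/G to be large. An overlong prediction would satisfy that condition, so O/P must be large too. Together these give reciprocal overlap:

O/G ≥ t and O/P ≥ t.

1. Set t = 0.7, which allows moderate disagreement about the start. With coding coordinates, run `bedtools intersect -u -s -f 0.7 -r -a translated.bed -b calls.bed | wc -l`. Here `-f` and `-r` impose the two inequalities, `-s` requires the same strand, and `-u` counts each gene once.
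2. Divide by the number of translated genes to obtain sensitivity.
3. Repeat at t = 0.01 and t = 0.9, and report all three values. Full-length calls give similar values, whereas fragments can inflate the loosest roughly tenfold.
4. If sensitivity falls steeply, inspect genes passing only at 0.01 in a genome browser, looking for nested fragments or overlapping neighbors.
5. If frame matters, also require a shared stop, since neither inequality tests frame.
6. Apply the same rule to untranslated genes. The unmatched fraction is specificity. Leave calls outside labeled genes unscored, because their status is unknown.

Nothing in this argument makes 0.7 optimal, and it remains a convention. Establishing exact starts or real internal ORFs takes further evidence, such as initiation-site profiling.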